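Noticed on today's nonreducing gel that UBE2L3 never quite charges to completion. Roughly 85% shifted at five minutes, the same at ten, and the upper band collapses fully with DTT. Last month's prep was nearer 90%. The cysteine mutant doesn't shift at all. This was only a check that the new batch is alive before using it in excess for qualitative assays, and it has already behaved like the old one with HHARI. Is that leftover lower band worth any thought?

No, that is normal for a healthy UBE2L3 prep, and you can go ahead and use it. It charges quickly, the adduct collapses with DTT, the cysteine mutant stays put, and it works with HHARI, which is everything you needed from this check.

Charging rarely looks complete on a gel. A little thioester is lost during the reaction and sample handling, and most preps contain a small fraction with an oxidized cysteine or imperfect folding. The difference between 85% and 90% is within ordinary gel-to-gel variation, and neither figure matters when the E2 is in excess in a qualitative assay.

Note "about 85% charged at five minutes" against the batch, keep the gel image, and store single-use aliquots at −80 °C. I would only revisit it if charging fell substantially, say towards half, or the HHARI reactions weakened. In that case, try a fresh aliquot with fresh ATP and E1 before making more protein.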